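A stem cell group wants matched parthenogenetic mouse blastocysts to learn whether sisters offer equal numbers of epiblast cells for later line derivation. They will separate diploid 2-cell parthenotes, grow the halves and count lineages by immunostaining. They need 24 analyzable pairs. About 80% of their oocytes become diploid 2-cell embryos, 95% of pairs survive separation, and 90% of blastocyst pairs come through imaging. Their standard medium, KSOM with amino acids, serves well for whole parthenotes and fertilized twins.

**Question 1. Can they calculate the oocyte requirement now?**

No. They lack q, the fraction of surviving pairs that form two blastocysts. Halved parthenotes can mostly fail in KSOM(aa) despite good development of both familiar groups, so neither supplies q. Survival at separation does not predict it either. The cause is unknown, and the evidence is confined to one laboratory's B6C3F1 oocytes in homemade medium at atmospheric oxygen. They must measure their own yield.

**Question 2. How should they obtain the missing number?**

They should take SAGE 1-Step as their first choice and test it beside another single-step human IVF medium, such as CSC. Each gets roughly 25 halved parthenotes drawn from the same activations. Whole parthenotes and, if possible, fertilized twins serve as controls, but their health cannot validate a medium for parthenote halves. Failure confined to those halves calls for another medium before any retraining.

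Separation should occur within five hours of first cleavage. Each cell then spends 72 hours in 75 µL in a round-bottomed 96-well plate at 37°C, with 6% CO₂ in air, no oil and no medium change. For each medium, they tally pairs with two, one or no blastocysts.

**Question 3. How do they size and interpret the main experiment?**

They divide the target by every stage's yield, entering a lower confidence bound for q. If that bound were 0.5, they would need 24/(0.80 × 0.95 × 0.5 × 0.90), or 71 oocytes after rounding up.

They then count NANOG-positive epiblast, SOX17-positive primitive endoderm and CDX2-positive trophectoderm, dividing the larger sister count by the smaller. Ratios near two for epiblast and one for trophectoderm are expected even with good culture. Since low counts exaggerate ratios, they should compare against random binomial partitioning and list pairs containing zeros separately.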